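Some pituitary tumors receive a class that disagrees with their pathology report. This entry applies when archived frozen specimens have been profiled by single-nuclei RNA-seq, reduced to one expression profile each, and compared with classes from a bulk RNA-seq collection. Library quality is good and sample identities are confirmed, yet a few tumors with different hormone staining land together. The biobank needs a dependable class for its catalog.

The usual practice is to merge every nucleus to imitate whole tissue, but isolated nuclei do not reliably preserve the tissue's RNA proportions. Normal gland, vessels and immune cells can then steer unrelated tumors toward the same reference samples.

Rebuild each profile from the summed raw counts of neoplastic nuclei only. Select them by markers and inferred copy number, leaning on markers when the genome shows few changes. Take particular care to exclude entrapped normal hormone-producing cells. Record the neoplastic fraction, and retain the merged version for comparison.

Repeat quantile normalization and platform correction separately for each set, then project both into the unchanged reference embedding. If the class changes, favor the neoplastic result and examine what was removed. Treat a reference cluster defined by normal gland as contamination. When few tumor nuclei survive, resample them and leave wavering calls blank.

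Evidence for this fix differs between laboratories, and it may fail for classes based mainly on stromal or immune genes. Verify it with matched bulk samples and lineage markers before updating the catalog.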